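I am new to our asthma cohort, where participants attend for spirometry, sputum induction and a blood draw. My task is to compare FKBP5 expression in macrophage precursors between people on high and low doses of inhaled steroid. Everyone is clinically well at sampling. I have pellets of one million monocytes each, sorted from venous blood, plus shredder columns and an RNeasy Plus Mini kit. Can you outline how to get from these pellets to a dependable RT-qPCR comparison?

The usual approach is to lyse, shred and remove DNA on the eliminator column, and its flaw is that the column captures only DNA that has been released. In sputum, tough bacteria probably remain intact, leaving DNA that ends up in the RNA and inflates its apparent concentration. That material calls for a 5-minute vortex with 0.5–1.0 mm ceramic beads before the column. Your monocytes came from the venous blood of well people, which has no such bacterial load. The standard procedure is right for them.

Start by loosening each pellet and adding 350 µL of Buffer RLT Plus, prepared according to the kit instructions. If the pellets are frozen, add the buffer promptly so that they do not sit thawed. Mix well and centrifuge through a shredder at top speed for 2 minutes.

Next, spin the homogenate through the gDNA eliminator. Monocytes dissolve readily in this buffer, so their DNA is available for capture. Mix the flow-through with an equal volume of 70% ethanol, bind it to the RNeasy membrane, and carry out the RW1 wash and both RPE washes. Dry the membrane with a brief spin and elute in 30 µL of RNase-free water.

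Quantify the RNA by absorbance, or by an RNA-specific fluorescent assay if it is too dilute. You can read integrity numbers in the ordinary way because the ribosomal peaks are human. Make cDNA from the same input for every participant, and mix the two dose groups within each batch.

Finally, assay FKBP5 and two reference genes unaffected by steroid dose. Include no-template wells and controls lacking reverse transcriptase, reserving DNase for any samples with meaningful human DNA carryover. Subtract the mean reference Ct from the FKBP5 Ct for each person, and compare those values between groups. At near-perfect efficiency, a value one cycle lower means about twice the expression.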